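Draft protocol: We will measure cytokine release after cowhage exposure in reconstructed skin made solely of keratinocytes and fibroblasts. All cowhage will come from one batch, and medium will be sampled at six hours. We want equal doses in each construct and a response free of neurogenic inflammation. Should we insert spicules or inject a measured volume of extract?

Comments: Potency differences between batches are a common worry, but you have only one batch.

Changing an agent's route can bring it to nerves that it otherwise misses. In human forearms, cowhage is nearly flare-free on spicules but causes a large flare when injected, probably through deeper mechano-insensitive C-fibres. That is why β-alanine or dilute BAM8-22 is preferred for injected itch.

An axon reflex needs axons, however, and these constructs contain none. Injection cannot add a neurogenic response here, and it controls the dose better than spicules do.

1. Prepare one pool of extract.
2. Inject the same volume into each construct, with vehicle in the controls.
3. Collect medium at six hours and compare cytokine levels as planned.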